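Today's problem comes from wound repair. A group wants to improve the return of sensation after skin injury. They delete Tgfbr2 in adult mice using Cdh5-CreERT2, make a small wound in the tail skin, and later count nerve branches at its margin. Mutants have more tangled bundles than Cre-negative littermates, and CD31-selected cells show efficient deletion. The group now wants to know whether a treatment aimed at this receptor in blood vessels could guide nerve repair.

Before choosing a target cell, they need to know everywhere the receptor was lost. The perineurium, the cellular sleeve around a nerve bundle, makes less VE-cadherin than endothelium does, but its Cdh5 expression suffices for this driver to act. Receptor loss in that sleeve can change branching. Cre-negative littermates retain the gene in both places, as Cre-only mice would, so neither control locates the effect.

I would begin by giving sensitive reporter mice the same tamoxifen schedule. Stain thick tail sections for CD31 and neurofilament, then step through single confocal planes. Look for labeled, CD31-negative sleeves containing axons and S100β-positive Schwann cells. Choose bundles of more than five fibers, since fine endings seldom have this sheath. A tube that stains for VE-cadherin could be either structure.

Next, sort on the reporter, because CD31 selection threw the sheath cells away. Find cells with Krt19, Slc2a1, Itgb4 and Perp but no Pecam1, and ask whether they express Tgfbr2 and lose it. Check any labeled Schwann and mural cells too. If the non-endothelial cells never express it, or keep it, the worry recedes.

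Otherwise, the decisive step is a second driver. Krt19-CreERT reaches perineurium while sparing skin vessels. Its labeling is sparse, so count branch points per labeled nerve structure against controls that also carry the reporter. Match hair stages, since nerves remodel with the cycle, and check follicle shape and cycling, since follicles recombine too. Tangled bundles would support a sheath contribution, but normal ones would leave it open. A vascular claim needs a driver shown to spare perineurium.

The evidence for all this is narrow and comes from young dorsal skin, so verify both drivers in wounded adult tail. Until then, the group can report a requirement in Cdh5-expressing cells, with endothelial and perineurial contributions unresolved.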